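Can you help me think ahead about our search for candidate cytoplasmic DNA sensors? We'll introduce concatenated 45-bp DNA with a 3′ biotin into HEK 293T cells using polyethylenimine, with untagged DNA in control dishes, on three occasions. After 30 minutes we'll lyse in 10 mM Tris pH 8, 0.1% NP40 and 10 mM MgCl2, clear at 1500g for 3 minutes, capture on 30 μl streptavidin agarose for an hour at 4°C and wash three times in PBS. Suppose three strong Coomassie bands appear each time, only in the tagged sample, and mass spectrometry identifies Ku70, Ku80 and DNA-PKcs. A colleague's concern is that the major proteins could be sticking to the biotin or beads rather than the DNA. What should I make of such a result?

Your control already answers the bead half of that concern. The untagged sample contains the same lysate, transfection reagent and streptavidin agarose, so proteins that stick to the beads, including naturally biotinylated carboxylases, would appear in both lanes. These bands appear only with tagged DNA, three times over.

That leaves the biotin, which the control lacks. To explain the result, the proteins would have to recognise the tag itself, yet biotin captured by streptavidin is largely buried in its binding pocket. The identities also point firmly to DNA. Ku70 and Ku80 form an abundant ring that threads onto double-stranded DNA ends with roughly nanomolar affinity, largely regardless of sequence, and then recruits DNA-PKcs. Recovering all three together is just what assembly on your DNA would produce, and none is a recognised biotin-binding protein.

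I would read the result as the DNA-PK complex binding the introduced DNA. Take it forward as your candidate sensor, and test whether losing it reduces cytokine induction in cells that respond to DNA.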